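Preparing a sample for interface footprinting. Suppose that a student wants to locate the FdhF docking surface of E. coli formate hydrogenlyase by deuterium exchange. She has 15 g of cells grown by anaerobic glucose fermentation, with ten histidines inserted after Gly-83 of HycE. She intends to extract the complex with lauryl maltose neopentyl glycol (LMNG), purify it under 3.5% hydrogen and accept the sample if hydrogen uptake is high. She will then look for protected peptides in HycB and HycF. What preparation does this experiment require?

The telling detail is the hydrogen atmosphere. Complex purified under it has excellent hydrogenase activity but essentially no FdhF, so her sample would pass its quality test while lacking the interface she wants to footprint. Changing the lysis method is no dependable cure. Purification in air leaves FdhF on a fraction of the complexes.

Why should the atmosphere matter? The best guess is that hydrogen reduces the complex and the reduced form holds FdhF less firmly. Release through other chamber handling and artificial stabilization by oxidation are the less favoured answers.

She should carry out these steps in air.

1. Resuspend the cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, with 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors.
2. Lyse with two passes at 1.8 kbar, clear at 4,000g for 15 minutes, and collect membranes at 100,000g for one hour.
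3. Extract for one hour in the same buffer with 0.5% LMNG, and use 0.005% thereafter.
4. Load a 5 mL nickel column at 50 mM imidazole and wash with six column volumes. Run a gradient to 1 M, collecting at 70–300 mM.
5. Concentrate to 2–4 mg/mL and gel-filter. Keep the earlier main peak, because the later lacks the membrane subunits.
6. Verify that an 80 kDa band co-elutes with the Hyc subunits, and identify it as FdhF by mass spectrometry. Recheck retention after any buffer change for labelling.

Partial occupancy will dilute the protection signal. She should also expect about 20-fold lower hydrogen uptake, some loss of HycC and HycD, and impairment of the [NiFe] site and proximal cluster, for which oxygen is the likely culprit. Activity or active-site studies therefore need a separate anaerobic batch. For footprinting, she should accept the sample on its FdhF content and attribute the resulting contacts to the air-exposed complex.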